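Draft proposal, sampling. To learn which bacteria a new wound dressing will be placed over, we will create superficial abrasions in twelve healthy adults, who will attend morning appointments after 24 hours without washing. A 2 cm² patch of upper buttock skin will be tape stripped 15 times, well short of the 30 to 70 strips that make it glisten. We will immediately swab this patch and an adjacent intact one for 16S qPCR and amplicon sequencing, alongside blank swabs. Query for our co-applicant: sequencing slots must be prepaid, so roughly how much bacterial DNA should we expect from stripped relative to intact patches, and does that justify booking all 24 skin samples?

The qPCR records 16S copies recovered by a swab, whereas the booking depends on whether enough of those copies come from skin to outweigh reagent contamination. Fifteen strips represent roughly a fifth to a half of the number needed to reach glistening. If bacteria were spread evenly through the stratum corneum, the newly exposed surface would yield nearly as much as the intact one.

However, remaining thickness and remaining bacteria are different quantities. Organisms and their residual DNA are concentrated among the loose outer squames, and the earliest strips remove the most material. The compact layers beneath are sparsely colonised. As an illustration, a loss of 20% per strip leaves about 4% after fifteen strips, and a loss of 30% leaves about 0.5%. A patch can therefore look nearly intact while having lost almost all its accessible bacteria.

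Follicles could preserve a reservoir, but the upper buttock is less sebaceous than the face or upper back, and a swab reaches little of their contents. A day without washing mainly enriches the layers that the tape removes. Recolonisation cannot help because swabbing is immediate.

The absolute amount then decides the matter. Only 2 cm² of fairly dry skin may yield thousands of copies even when intact. A few percent of that, divided among reactions, approaches the background of an extraction kit. Such libraries may still produce reads, but the blanks would only identify the contamination, without restoring a usable community profile.

Expect stripped patches to yield around 1% to 5% of the intact amount, possibly less, with many indistinguishable from blanks, though laboratories' results on this depletion are mixed. This does not justify booking all 24. Prepay for the twelve intact samples plus blanks, and measure the stripped patches by qPCR only. A large drop is very likely, although its exact size is a reasoned estimate.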